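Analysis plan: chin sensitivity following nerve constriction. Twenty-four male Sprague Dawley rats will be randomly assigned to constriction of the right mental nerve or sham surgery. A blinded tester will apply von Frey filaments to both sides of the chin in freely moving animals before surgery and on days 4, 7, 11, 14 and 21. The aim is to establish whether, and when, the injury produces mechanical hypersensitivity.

**Primary outcome.** We will analyse change from baseline in log threshold separately for each side, comparing constriction with sham and accounting for repeated measurements. Hypersensitivity requires a right-sided decrease relative to both baseline and shams. A left-right gap is insufficient, because an approximate doubling on the intact side can create one without any change on the injured side.

**Eligibility.** Since rats explore approaching filaments, they will receive about 12 days of training to rear and feed continuously on a hand-held sweet biscuit. Snatching will end access to the food. Three baselines will follow. Rats that refuse hand feeding or always respond to the lightest filament will be excluded, with about 5% anticipated.

**Force range.** Filaments will be 1.6, 2, 4, 8, 15, 26, 33 and 40 g. A conventional 15 g maximum would truncate many readings, as averages of 16–32 g are expected during feeding.

**Acquisition.** Following an ethically approved overnight fast, rats will be tested in their home cages and then fed. Fasting and rewards will remain identical throughout. Filaments will be applied perpendicularly, clear of the midline, until just bent. Flinches and fast withdrawals are positive, slow investigative movements are negative, and ambiguous trials will be repeated. From 8 g, force will decrease after positives and increase after negatives until six responses around threshold are obtained per side.

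**Calculation.** Threshold in grams equals 10^(X + kδ), with X the log10 final force, k Dixon's value for the response pattern, and δ equal to 0.20. Complete nonresponse will be entered as 40 g and flagged.

**Limitations.** The expected range and drift rest on one laboratory's work, so we will inspect our own baselines and intact-side trajectories. Mechanical hypersensitivity may be absent. As a secondary outcome at each visit, we will time grooming for one minute after an ethyl chloride swab to the chin, once rats are fed and resting.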